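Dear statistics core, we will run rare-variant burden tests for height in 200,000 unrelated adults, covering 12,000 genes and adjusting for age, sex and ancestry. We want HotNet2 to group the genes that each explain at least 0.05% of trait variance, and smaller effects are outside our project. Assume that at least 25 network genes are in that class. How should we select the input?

Relatedness often inflates biobank results, but your participants are unrelated.

Any input cutoff does exclude candidates unseen, which is harmful when some wanted cases cannot meet it. Sorting zebrafish heart cells suffers in this way, since rejecting every cell with a muscle marker also removes real outer-layer cells. In small exome studies, significance cutoffs similarly leave causal genes cold, beyond HotNet2's reach, so we use a false discovery rate (FDR) below 0.5 with a floor of 20 genes.

That problem depends on low power. Your weakest gene of interest has an expected z-score of about 10, the square root of 200,000 × 0.0005, whereas even exome-wide significance needs only about 4.6. Essentially every wanted gene will pass, and there will be enough to run. Use the conventional FDR < 0.05, apply your effect-size criterion, and assign heat as −log p.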